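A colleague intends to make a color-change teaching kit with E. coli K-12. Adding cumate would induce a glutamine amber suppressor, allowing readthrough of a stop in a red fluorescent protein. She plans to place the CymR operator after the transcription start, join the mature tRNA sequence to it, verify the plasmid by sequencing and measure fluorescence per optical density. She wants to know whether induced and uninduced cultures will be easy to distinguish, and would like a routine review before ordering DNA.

The junction between operator and tRNA is the part to change. The plan relies on RNase P removing the operator RNA, as it does ordinary leaders, and leaving enough mature suppressor. Yet such a junction can leave a suppressor entirely inactive, which sequencing will not reveal. This is known for supP under the lactate-responsive LldR promoter in E. coli, and a self-cleaving hammerhead makes that system work. Her cumate fusion might be fine, but she has no evidence for it yet.

She should hold the operator in its repressing position and order the cassette with a hammerhead between it and the tRNA. The ribozyme's 5′ arm must base-pair with the beginning of her glutamine tRNA, and the cut must leave no extra nucleotide in front of that tRNA. Simply restoring the native leader has not been established to do the same job.

If she would like to keep the shorter design, she should test it as follows.

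1. Choose a host with no resident suppressor and with normal release factors. Many K-12 cloning strains carry an amber suppressor, so read the genotype. In hosts lacking release factor 1, even the rescued supP system has substantial uninduced readthrough.
2. Introduce constitutive GFP containing a single amber codon at a position that tolerates glutamine.
3. Prepare four strains, carrying the direct fusion, the hammerhead cassette, a constitutive suppressor or no suppressor.
4. Grow each with and without cumate, and record fluorescence divided by optical density.

The comparison tells her whether a cassette works, without explaining any failure. If all four stay dark, the assay needs attention. If the constitutive suppressor alone lights up, she should inspect the promoter and ribozyme design. If the direct fusion rises well above the no-suppressor strain and leaks little enough for a classroom, she can keep it. If it is faint while the hammerhead cassette responds, the hammerhead cassette goes into the kit.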